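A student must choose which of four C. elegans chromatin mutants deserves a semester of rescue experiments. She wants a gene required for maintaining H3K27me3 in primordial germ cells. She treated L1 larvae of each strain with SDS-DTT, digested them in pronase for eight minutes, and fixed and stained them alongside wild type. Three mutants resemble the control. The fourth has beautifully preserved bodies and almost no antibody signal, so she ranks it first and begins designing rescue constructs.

**What do the well-preserved, unstained bodies suggest?** Antibody may never have entered. Even without known cuticle defects, strains can need anywhere from 7 to 30 minutes of pronase.

**What should precede her choice?** She should repeat the preparations, inspecting 1–2 µL per tube every few minutes and stopping each with serum-containing L-15 when fragments and single cells start increasing. The timings are informal observations, so appearance decides.

**When is rescue justified?** It is justified if germ cells remain dim beside stained somatic nuclei. Blank larvae still intact after 30 minutes indicate technical failure.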